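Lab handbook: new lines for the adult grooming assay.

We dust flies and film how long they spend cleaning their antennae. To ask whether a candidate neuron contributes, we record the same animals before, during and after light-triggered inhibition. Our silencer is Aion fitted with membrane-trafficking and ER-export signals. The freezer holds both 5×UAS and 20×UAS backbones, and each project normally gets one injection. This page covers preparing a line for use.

1. Clone into 5×UAS. Enhanced trafficking reduces the expression required, and the tempting 20×UAS can impair behaviour without activating light.
2. Compare grooming in dark-reared, retinal-fed flies with parental and no-retinal controls. The defect is known from only one larval circuit, so measure it here.
3. If grooming is abnormal, exclude light leaks and lower expression. Successful inhibition proves little, because impaired flies can still respond to light.
4. Strengthen expression only when unlit grooming is normal and silencing falls short, as may happen with weak drivers.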